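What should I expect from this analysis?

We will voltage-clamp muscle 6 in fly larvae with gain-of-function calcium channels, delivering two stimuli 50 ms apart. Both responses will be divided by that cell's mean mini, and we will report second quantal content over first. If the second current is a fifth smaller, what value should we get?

Nonlinear summation would worry most people, but clamping removes it.

Your conversion does take each event for one unit, which undercounts if some are composites, much as two DNA inserts cloned together can pass for one. In these mutants, minis can be inflated, probably by multivesicular release, even after tetrodotoxin or calcium removal. Both of your quantal contents may therefore be low.

To affect your answer, though, that error would have to differ between the two responses. You divide both by the same number, so it cancels exactly. Expect 0.8, just as the raw currents give. Use the mean mini as planned, calculate the ratio within each cell, and report 20% paired-pulse depression.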